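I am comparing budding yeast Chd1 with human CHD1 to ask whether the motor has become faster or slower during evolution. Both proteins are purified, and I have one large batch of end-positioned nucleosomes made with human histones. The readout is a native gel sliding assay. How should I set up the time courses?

Most people would run both enzymes on that one batch, but then only the yeast enzyme faces foreign histones. Vertebrate histones can slow yeast INO80 by well over tenfold, and Chd1 needs its own check. Assemble yeast and human octamers on identical DNA and test all four pairings with saturating enzyme in excess over nucleosomes. Hold temperature and ATP constant, low enough to catch the rise, and fit single exponentials. Compare each motor on its own species' histones, and use the crossed pairings to see how much the substrate contributes.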